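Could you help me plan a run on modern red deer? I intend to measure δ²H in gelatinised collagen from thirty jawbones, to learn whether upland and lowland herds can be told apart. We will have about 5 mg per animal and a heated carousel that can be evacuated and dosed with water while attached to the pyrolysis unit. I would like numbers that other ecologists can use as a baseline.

Build the run around measuring how much hydrogen exchanges in each extract. The usual shortcut is to adopt a published 17–25%. Yet gelatinised archaeological collagen from hyperarid ground shows only about 6% after two hours at 60°C in an evacuated online carousel. Results vary among laboratories, and that figure may not carry over to fresh deer bone, so use these settings as your starting point and test them.

1. Weigh two 0.3–0.4 mg portions per deer, one for each batch. Add open keratin and caffeine standards and sealed reference waters.
2. Pick waters about 1000‰ apart, such as −250‰ and +830‰.
3. Flush the loaded carousel at 200 mL/min for at least 20 minutes, then evacuate it.
4. Equilibrate each batch with one of the waters at 60°C for two hours. Remove the remaining vapour and analyse without admitting air, whose moisture would exchange with the collagen again.
5. For every deer, calculate f = (δheavy portion − δlight portion) / [α(δheavy water − δlight water)]. State α, your fractionation factor between exchangeable hydrogen and water.
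6. Calculate δexchangeable = α(δwater + 1000) − 1000, followed by δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f).

Before committing all thirty, put two or three extracts through this in replicate, then repeat with longer or hotter equilibration and identical final drying. Keep the short treatment if f and corrected δ²H agree within error. If f climbs, first try lengthening equilibration for samples and standards until it levels off.

Step 5 matters most. Suppose a deer's true value is −70‰ and 6% of its hydrogen exchanges with −250‰ water. Ignoring fractionation, assuming 20% would put your answer about 30‰ too high, and everyone using your baseline would inherit the error. Correct each animal with its own measured fraction, whether that proves to be low or high.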